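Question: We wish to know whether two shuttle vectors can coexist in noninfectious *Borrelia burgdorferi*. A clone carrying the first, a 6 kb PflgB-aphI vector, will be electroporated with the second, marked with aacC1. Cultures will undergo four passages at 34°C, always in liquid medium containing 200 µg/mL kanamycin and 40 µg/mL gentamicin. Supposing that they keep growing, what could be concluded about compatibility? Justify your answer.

Model answer: Unnoticed loss of the first vector is the natural worry, but continuous kanamycin selects against it. The design also assumes, without a test, that an established construct does only the job it was chosen for.

Such constructs can have additional effects, which investigators attribute to whatever they are studying. One yeast vector carries an overlooked transfer RNA gene that reportedly hampers insertion of a cross-linking amino acid, possibly by competing for its codon. A property of the vector thus looks like a lack of contact between proteins.

Here the first vector could supply protection credited to the second. Cells holding just one plasmid would survive every passage, and incompatible vectors would be declared compatible. Growth alone therefore establishes nothing about coexistence.

Specifically, PflgB-aphI can raise gentamicin's minimum inhibitory concentration (MIC) from about 20 to 80 µg/mL, permitting growth at 40 without aacC1. The enzyme may have weak activity on gentamicin, but that is untested. Before electroporation, measure the MIC of the single-vector parent beside unmarked and aacC1 controls. Keep the kanamycin and use at least 80 µg/mL gentamicin. Twice the parent's MIC, such as 160, is a reasonable but unvalidated margin. Maintain a no-DNA control throughout, and confirm both vectors in isolated clones by PCR.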